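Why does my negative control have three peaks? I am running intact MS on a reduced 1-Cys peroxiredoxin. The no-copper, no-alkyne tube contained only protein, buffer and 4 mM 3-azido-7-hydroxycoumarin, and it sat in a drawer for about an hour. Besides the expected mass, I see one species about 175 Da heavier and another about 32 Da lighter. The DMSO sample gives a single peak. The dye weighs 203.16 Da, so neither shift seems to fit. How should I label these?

The usual approach is to treat the azide as a spectator and search for contaminants or a whole-dye addition. That overlooks its reaction with thiols. A highly reactive cysteine can attack millimolar aryl-type azide at room temperature, forming a sulfenamide as nitrogen escapes.

Subtract that nitrogen and your heavier peak fits: 203.16 − 28.01 = +175.15 Da. Provisionally label the lighter one as sulfur loss, −32.06 Da. Check the mass carefully, because dehydroalanine is only two daltons away at −34.08 Da.

To test this, alkylate the cysteine first and repeat the incubation. Both shifts should vanish, measured from the blocked protein's mass. Next, turn down the source energy. Where the sulfur-loss species comes from is unsettled, but if it gives way to the adduct, suspect gas-phase breakdown. Counting only +175 would then underestimate modification.

Direct evidence is limited to one protein and a related dye, so run a time course to learn how far yours reacts. For a control that tests only the fluorophore, use the matching amine.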